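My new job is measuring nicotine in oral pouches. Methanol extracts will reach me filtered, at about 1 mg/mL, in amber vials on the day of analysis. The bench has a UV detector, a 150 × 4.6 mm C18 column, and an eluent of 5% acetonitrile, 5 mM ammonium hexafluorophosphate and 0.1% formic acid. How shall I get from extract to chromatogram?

Degradation in storage is unlikely with same-day extracts in amber glass. More relevant is that my analyte would barely stick without a minor eluent ingredient, and comes in a solvent quite unlike that eluent. In that arrangement, a small injection isn't necessarily a harmless one. It may briefly disrupt the conditions that provide retention, although that explanation is unproven.

My instinct would be to inject 1 µL neat, less than a thousandth of the void volume. Yet with only 5 mM hexafluorophosphate, that much methanolic nicotine can give deformed peaks that differ each time. I'd struggle to integrate them consistently, and might blame flavourings in the pouches.

I'll therefore remake the eluent with 20 mM salt in the aqueous component, where 1 µL of methanol is tolerated. If I have to keep the present eluent, I'll inject 0.5 µL. Any larger injection should be prepared in mobile phase. Whichever I use, I'll run the strongest extract six times and compare shoulders, widths and tailing, as well as areas, before starting the batch.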